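## Routine fixation can hide a DNA FISH signal in a mutant

In sorted thallus nuclei of Marchantia lacking the lamin-like protein NMCP, a male sex chromosome repeat gives no DNA FISH signal under routine formaldehyde fixation, although wild type works. Lowering formaldehyde to 0.1% restores detection. The mutant locus then looks decondensed and internal, while the wild-type locus is more compact and preferentially peripheral. Optimizing on wild type alone can therefore cost you the phenotype or falsely suggest a deletion.

Why only the mutant fails is not established. Crosslinking may hinder denaturation or probe access in its chromatin. Alternatively, fixation may dim both genotypes equally, pushing the more diffuse mutant signal below background.

## Fix both genotypes in 0.1% formaldehyde

1. Fix mutant and wild-type thalli in 0.1% formaldehyde before isolating nuclei, using 125 µL of 16% stock in a final 20 mL. Keep time and temperature identical. This is far below routine strength, and the highest workable concentration is not established.
2. Confirm that wild type keeps its usual pattern and that DAPI outlines remain intact in both genotypes. This screens for gross damage, but whether light fixation preserves native mutant chromatin structure is not established.
3. Compare position and compaction only between samples fixed alike, and report the fraction of intact nuclei with signal.
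4. If the mutant stays blank, probe chromosome spreads from thalli fixed in 3:1 ethanol and acetic acid at 4°C for 30 minutes, alongside a wild-type male control. A signal confirms that the target is present, without revealing its interphase position.

## Check fixation for other targets

The effect is known for one multicopy repeat in this mutant, using a digoxigenin-labelled probe detected with antibodies. For other loci, mutants, species or probes, check first.

Split one harvest of each genotype between your routine concentration and 0.1% formaldehyde. Hybridize and image them together with a no-probe control, then score detection and signal pattern. Keep routine fixation if detection is high in both genotypes and 0.1% reveals nothing more. If 0.1% reveals missing or more extensive signal and nuclei stay intact, use it for both. If the mutant stays blank, probe chromosome spreads. This comparison shows whether fixation affects the signal, but not why.

## When to keep routine fixation

Routine fixation works for locating this repeat in wild type alone, and 1% formaldehyde with antigen retrieval works for immunostaining HA-tagged NMCP. Standard chromosome spreads suffice to confirm that the mutant retains the repeat. Keep those methods for those purposes, but to compare this repeat's position or compaction between wild type and the NMCP mutant, fix both in 0.1% formaldehyde.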